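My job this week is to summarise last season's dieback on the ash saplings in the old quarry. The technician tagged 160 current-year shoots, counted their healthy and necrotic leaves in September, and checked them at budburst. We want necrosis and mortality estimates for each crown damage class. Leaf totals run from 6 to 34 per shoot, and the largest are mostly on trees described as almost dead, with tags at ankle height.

Those low, leafy shoots sound like collar sprouts. I would have guessed that extra leaves so near the litter meant extra damage, but very vigorous shoots can show little necrosis and seldom die by spring. Averaging them in could make our worst trees look well.

I will confirm their origin with the technician and split off everything with more than 20 leaves. Support for that rule is limited and the mechanism is unknown, so I want plots of both outcomes against leaf total and origin within each quarry plot. Anything killed by girdling below its annual growth becomes a missing value.

My main estimates will use ordinary shoots in binomial logit models with tree and plot random effects. Crown status and cover predict necrosis, and those two plus necrosis probability and defoliation predict death. Then I will rerun with everything included and show the difference.

The vigorous class gets its own row, as does the count of trees with nothing else alive. Even if all n sprouts lived, their mortality could be about 3/n at the upper 95% limit, and more with clustering.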